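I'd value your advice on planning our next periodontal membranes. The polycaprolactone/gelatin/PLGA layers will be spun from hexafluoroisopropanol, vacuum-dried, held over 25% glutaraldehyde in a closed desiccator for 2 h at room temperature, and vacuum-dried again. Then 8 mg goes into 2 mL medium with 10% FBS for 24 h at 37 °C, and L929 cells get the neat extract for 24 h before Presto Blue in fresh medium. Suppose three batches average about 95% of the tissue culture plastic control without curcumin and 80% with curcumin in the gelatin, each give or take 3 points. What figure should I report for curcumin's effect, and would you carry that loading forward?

If this result later proved misleading, I would first suspect the unquenched glutaraldehyde, which could survive drying and enter the extract. However, your curcumin-free membranes get the same treatment and read 95%, leaving little room for toxicity from aldehyde, solvent or polymer. That control would miss residue only if curcumin made the membrane release substantially more or sensitised cells to it. Neither is likely to dominate with matched processing, and released curcumin can itself readily slow fibroblasts.

Curcumin's colour could also distort the reading without affecting your controls. But you replace the extract before adding Presto Blue, and curcumin absorbs near 425 nm, well away from the measurement wavelengths, so carryover is very unlikely to explain 15 points.

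I would report that curcumin loading lowered metabolic activity by about 15 percentage points, from 95% to 80% of the plastic control, or about 16% relative to the unloaded membrane. If your 3 points are standard deviations, the 95% interval on the difference is roughly 8 to 22 points. I would carry that loading forward, since the reduction is modest and stays above the usual 70% cytotoxicity threshold. State the 4 mg/mL, 24 h extraction alongside it, because the figure applies to that exposure.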